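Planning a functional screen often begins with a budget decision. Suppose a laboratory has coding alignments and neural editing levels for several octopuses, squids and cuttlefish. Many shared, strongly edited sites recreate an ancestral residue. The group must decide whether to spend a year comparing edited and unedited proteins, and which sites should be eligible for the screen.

Keep restorative sites eligible, because ancestry establishes only that G was once tolerated. First test whether editability matters. Call ancestral editing without the tested descendant. Count strong recoding and synonymous sites (N, S) and weak ones (Nw, Sw). If editability is worthless, at most NA = S × Nw/Sw prefer A. Expect at least NA × RN + (N − NA) × RS replacements by G, where RN and RS are background nonsynonymous and synonymous rates. A significant deficit supports screening but identifies no individual target. Laboratories disagree about replacement rates, so vary the species and ancestral calling rule before committing.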